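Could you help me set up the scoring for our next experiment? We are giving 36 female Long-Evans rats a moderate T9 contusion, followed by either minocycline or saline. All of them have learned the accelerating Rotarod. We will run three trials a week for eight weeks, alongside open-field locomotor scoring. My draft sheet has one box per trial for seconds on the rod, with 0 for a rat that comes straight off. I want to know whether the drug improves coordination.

Entering 0 whenever a rat comes straight off is customary, but it gives the same score to a rat that cannot stay on and one that does not try. Even after successful training, a third to a half may not try, although rates may vary between laboratories. If 40% refuse in both groups, your drug effect shrinks by 40%, usually with more scatter. Deleting all zeros would remove your most impaired rats and exaggerate recovery.

Above all, record effort separately from time, under rules written before surgery.

1. Define an attempt as grasping the rod with the forepaws and trying to stay on. A T9 lesion spares the forelimbs, so even a paraplegic rat should manage this.
2. Film each placement, and have a blinded operator note grasp and effort before latency.
3. Score an attempt without self-support as inability, 0 s. Score a later fall by its latency.
4. If the rat jumps, fails to grasp or simply lets go, rest it and retry up to twice. Check for pain or illness and test its grip on a cage lid. Code continued non-attempts as refusal, with latency blank.
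5. Add columns for grasp, hindlimb stepping, outcome code, retries, weight and that week's open-field score.
6. Average each session's attempts, including inability zeros. A session with no attempts is missing.
7. Report refusals by group and week. Since refusal may reflect impairment, rerun the analysis with refusals as zeros and state whether the conclusion changes.

Have a second blinded person code the videos, because the grasp criterion is reasoned but unvalidated. Review zeros from rats that take weight-supported steps in the open field, and compare late declines with weight gain. Check that 36 rats leaves room for refusals, and keep the open field primary unless a pilot shows good participation. This coding clarifies what a zero means, but it has not been shown to reveal hidden drug effects.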